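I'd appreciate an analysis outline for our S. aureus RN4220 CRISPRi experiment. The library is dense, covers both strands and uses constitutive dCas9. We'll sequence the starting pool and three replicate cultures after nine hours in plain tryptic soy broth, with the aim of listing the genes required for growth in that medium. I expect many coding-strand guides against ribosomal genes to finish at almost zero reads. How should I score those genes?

Score them from their coding-strand guides, and count the disappearance as evidence that they are required.

Near-zero counts cause trouble when the question is how a knockdown changes fitness under an antibiotic. If a guide is missing from both the treated and untreated endpoints, their ratio is uninformative, and milder template-strand guides deserve a separate analysis. You are comparing a starting pool with growth in plain broth. A guide that starts abundant and ends absent has given you exactly the signal you want.

1. Map reads to the library and assign each guide its gene and strand. Use guides that pair with the coding strand for gene calls.

2. Filter on starting abundance, removing guides too scarce there to show a clear decline. Do not impose an endpoint minimum, which would remove your strongest hits. List genes without adequate starting coverage separately.

3. Normalize for sequencing depth, using a small pseudocount so that zeros give finite values. Calculate log2(final/initial) for every guide in each replicate.

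4. Subtract the median value of the intergenic guides, so that neutral growth sits at zero.

5. Take the median across each gene's coding-strand guides. Averaging in template-strand guides would dilute the signal, because they repress only mildly.

6. Compare each gene's score with scores from random intergenic sets containing the same number of guides, and control the false discovery rate. Look for agreement among guides and across all three cultures.

7. Treat guides that reach zero as depleted to the detection limit. They support a strong growth requirement, but cannot finely rank one ribosomal gene against another.

8. Annotate operons, since CRISPRi can also silence downstream genes, and report the transcription unit where neighbors cannot be separated.

Use the ribosomal genes as positive controls for the screen, and put genes with strong, reproducible coding-strand depletion on your list.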